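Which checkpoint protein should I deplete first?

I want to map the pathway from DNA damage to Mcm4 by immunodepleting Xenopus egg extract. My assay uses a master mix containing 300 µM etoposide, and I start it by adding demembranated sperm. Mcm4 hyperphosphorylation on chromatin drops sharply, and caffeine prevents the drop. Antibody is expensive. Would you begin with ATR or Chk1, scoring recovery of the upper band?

Save the antibody until you have changed the order of addition. Your sperm decondense in etoposide, which traps the topoisomerase II loading onto them. You get stunted nuclei with little Cdc7, and caffeine won't bring that Cdc7 back.

This matters because healthy nuclei have Cdc7 to spare, enough to keep Mcm4 phosphorylated even when the checkpoint recruits the phosphatase PP1. Your drop probably depends on both the assembly defect and PP1. Any depletion that alters assembly could thus move your readout and look like a pathway component.

Here is what I would do.

1. Leave etoposide out of the mix. Give the sperm about 30 minutes at 23 °C, check for nuclei under the microscope, then add drug or solvent. Tune this for each extract, because replication is about to start.
2. Run 0-, 15- and 30-minute additions side by side, plus or minus 5 mM caffeine. Pellet chromatin at 40, 60 and 90 minutes after sperm.
3. Size the nuclei and probe for topoisomerase II, Cdc7, Mcm4 and PP1. Make sure the late dose still triggers the checkpoint.
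4. Cut the Mcm4 band image into equal top and bottom halves and score 100 × top / total. If caffeine rescues that score but not Cdc7, you have two separate effects.

Late dosing may leave you with no drop to map. In that case, use 100 µM aphidicolin with enough PHA-767491 to inhibit Cdc7 only partly, titrating around 0.75 µM. That should remove nearly all the shift, reversibly with caffeine, while sparing assembly. Do your ATR and Chk1 depletions in that background, beside a mock depletion.

Reports from other labs are mixed and the timing evidence is only qualitative, so treat step 2 as a real test of whether this happens in your hands.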